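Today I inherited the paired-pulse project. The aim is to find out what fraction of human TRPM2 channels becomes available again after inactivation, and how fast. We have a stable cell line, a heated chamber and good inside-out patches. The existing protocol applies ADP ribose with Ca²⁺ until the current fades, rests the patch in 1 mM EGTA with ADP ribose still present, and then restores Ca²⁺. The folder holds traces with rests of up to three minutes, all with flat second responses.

Before extending the rests, I should ask whether Ca²⁺ ever leaves these channels. A state favored by Ca²⁺ must bind it more tightly, so the roughly 1 nM left by EGTA could keep them inactivated. Leaving ADP ribose in stabilizes that state further.

I need low picomolar Ca²⁺. My rest solution will be 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES, at pH 7.1 with NaOH. ADP ribose stays out, as does Mg²⁺, which competes for CDTA. All baths get 10 µM dioctanoyl-PIP₂ and 200 µM AMP, and the pipette gets 1 mM EGTA.

I will sample from ten seconds to several minutes with a few 1–2 s agonist pulses, since each pulse depletes the recovered pool. Fitting normalized peaks against cumulative wash time, without the pulses, gives the time constant and plateau. I expect only partial recovery.

Because the human evidence is qualitative, I will also run EGTA and then CDTA for equal times on one patch. A response only after CDTA would support trapping, although removal of structural metals remains possible.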